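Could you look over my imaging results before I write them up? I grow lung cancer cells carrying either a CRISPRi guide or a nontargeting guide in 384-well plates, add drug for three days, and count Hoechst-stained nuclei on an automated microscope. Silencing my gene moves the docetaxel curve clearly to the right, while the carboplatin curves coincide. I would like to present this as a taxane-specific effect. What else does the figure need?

It needs a longer carboplatin exposure. Platinum-damaged cells can sit arrested for days before dying, and each still has a nucleus for your microscope to count. Substantial resistance could therefore be invisible on day three. The docetaxel shift shows only that three days suits docetaxel.

Dose sister plates together and fix them at 72 and 120 hours, in three independent experiments. Choose a density that leaves untreated cells growing through day five, add lower concentrations, and fix one plate at dosing.

Express counts relative to each line's untreated wells on the same day. Calculate IC50(silenced)/IC50(nontargeting) for each duration, taking confidence intervals from the per-experiment log ratios.

If a gap opens, check for unequal growth using GR = 2^[log(T/T0)/log(U/T0)] − 1, with treated (T), untreated (U) and starting (T0) counts. Then confirm by colony formation after washout.

Direct evidence for this masking is narrow, so your curves may still coincide. In that case, report no detectable effect at either duration. Until you know, leave out "taxane-specific" and state that only 72 hours was tested.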